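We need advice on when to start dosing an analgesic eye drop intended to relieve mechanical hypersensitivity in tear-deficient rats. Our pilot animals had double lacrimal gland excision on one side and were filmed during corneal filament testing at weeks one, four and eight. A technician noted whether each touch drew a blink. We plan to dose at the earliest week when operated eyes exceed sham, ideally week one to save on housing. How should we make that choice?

A tally like yours is built from blinks that start under the filament and blinks that start after its withdrawal. At week one, the first kind can fall below sham while the second pushes the total above it. You could end up treating supposed hypersensitivity when pressure responses are actually reduced.

Before choosing, have a blinded reader mark contact and withdrawal in every clip. For each eye, find the percentage of valid touches with closure beginning during contact, including blinks that dislodge the tip. Separately find the percentage with a closure only just after withdrawal. Half a second is a provisional window to refine on your footage. Report both percentages and their sum for each week.

Choose the earliest week when the pressure percentage convincingly exceeds sham, after checking equally long unstimulated windows and confirming that sham eyes respond about half the time. That may be week four or later, once nerves have regrown, but evidence on this time course is limited, so rely on your rescored pilot. Release blinks alone should not set the date, because nobody knows whether they reflect pain.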